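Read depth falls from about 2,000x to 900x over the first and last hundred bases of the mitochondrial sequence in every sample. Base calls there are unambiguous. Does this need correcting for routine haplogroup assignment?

No, this doesn't need correcting. The dip is the expected result of mapping a circular molecule to a linear reference: reads that span the join get clipped or fail to align. At 900x with unambiguous calls, you have far more depth than haplogroup assignment needs, so use the consensus sequences as they are, including the ends, which can hold informative control region variants.

If you later want low-level heteroplasmy calls near the join, map again to a reference rotated by about half its length, take the end regions from that alignment, and convert the positions back to the original coordinates.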